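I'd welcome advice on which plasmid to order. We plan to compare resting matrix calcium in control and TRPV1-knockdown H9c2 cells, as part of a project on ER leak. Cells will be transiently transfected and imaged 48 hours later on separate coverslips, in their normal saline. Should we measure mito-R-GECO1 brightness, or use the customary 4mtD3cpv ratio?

Work on leaks raises the issue of sensitivity, because a small flux opposed by reuptake can shift a concentration too little to register. That probably explains why the brief matrix rise after TRPV1 activation shows up with mito-R-GECO1 and not with 4mtD3cpv.

That advantage, however, depends on following a change against each cell's own baseline. You are comparing the baselines themselves, in different cells. Single-color brightness would mix calcium with expression level and mitochondrial content, and normalizing to baseline would erase the very difference you want.

Order 4mtD3cpv, which is suited to resting comparisons because its ratio largely cancels the amount of sensor. Use identical acquisition settings, subtract background in both channels, and compare ratios across independent transfections.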